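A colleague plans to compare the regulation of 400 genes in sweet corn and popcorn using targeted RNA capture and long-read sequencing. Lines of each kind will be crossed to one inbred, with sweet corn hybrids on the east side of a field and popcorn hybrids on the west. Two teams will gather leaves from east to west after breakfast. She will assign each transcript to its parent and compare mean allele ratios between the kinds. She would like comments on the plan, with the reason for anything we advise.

Each ratio arises from two gene copies being transcribed in the same cells, at the moment and place the leaf is taken. Anything that multiplies both copies' output equally drops out. Anything that affects one more than the other stays in, however accurately long reads identify the parent.

In this plan, every sweet corn leaf is both earlier and farther east than the popcorn leaves. That matters because allelic ratios in field-grown maize hybrid leaves vary with collection order at hundreds of genes within about 90 minutes. Most genes show no detectable shift, but her panel may include some that do.

That pattern is established, while its cause is not. Regulation may change as the morning advances, but order also follows position, so local conditions or leaf stage could explain it. Nor is it known how many false differences her layout would yield. The advice therefore covers both time and place.

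1. Replace the two sides with adjacent sweet corn and popcorn pairs in randomised blocks, and gather in field order. This is the essential change. Write down order, time, team and position for each leaf.

2. Keep the usual read and SNP filters for reference bias, without expecting them to remove order effects.

3. Graph kind against order and position to verify that the groups overlap. A model cannot reliably separate them from sampling otherwise.

4. Regress each gene's log2(line allele reads/shared inbred reads) on kind, block, team and a cubic polynomial of order within team, adding any design covariates. Weight observations by the precision their read counts imply.

5. Present the adjusted differences, and state how many panel genes vary with order as well as how many differ by kind.

With these changes, a surviving difference supports cis-regulatory divergence in leaves under her field conditions. As written, the comparison would be confounded and need repeating, so she should redraw the planting map before sowing.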